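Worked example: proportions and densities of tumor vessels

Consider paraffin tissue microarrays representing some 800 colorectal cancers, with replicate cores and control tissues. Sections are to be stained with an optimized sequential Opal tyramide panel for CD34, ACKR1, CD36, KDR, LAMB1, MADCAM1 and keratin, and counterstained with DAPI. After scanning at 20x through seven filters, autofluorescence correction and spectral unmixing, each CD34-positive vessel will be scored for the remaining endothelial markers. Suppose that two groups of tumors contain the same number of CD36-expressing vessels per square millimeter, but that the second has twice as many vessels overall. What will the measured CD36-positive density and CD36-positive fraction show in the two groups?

The scanner responds to deposited fluorophore, so a positive call means that light assigned to CD36 falls within a CD34-defined vessel. Incomplete antibody stripping, tyramide masking or spectral spillover could alter that call. Seven Opals plus DAPI also need enough independent spectral measurements, which seven filters can provide when multiple emission bands are sampled through them. With an optimized panel and control tissues, I would expect the residual interference to be small. If CD34 spillover were supplying the signal in the absence of endothelial CD36, most bright vessels would score positive, and positive density would follow total vessel density. Clearly CD34-bright, CD36-negative vessels would argue against that.

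CD36 also occurs on platelets, macrophages and adipocytes, so luminal or adjacent signal could be credited to negative endothelium. This matters slightly more in the second group, which has more negative vessels to misclassify. For illustration, take 20 truly positive vessels per square millimeter among totals of 100 and 200. A 2% false-positive rate would give densities of 21.6 and 23.6, and fractions of 21.6% and 11.8%. The pattern barely changes. Erasing the difference in fractions would require false calls to dominate or to be much more frequent in the second group, and nothing here suggests either.

The measured CD36-positive density should therefore be about the same in both groups, while the CD36-positive fraction in the second should be about half that in the first. In the example, that is 20 vessels per square millimeter in each, representing 20% and 10% of vessels. Report both measures alongside total vessel density, because the lower fraction reflects additional CD36-negative vessels, with no reduction in CD36-positive vessels per unit area.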